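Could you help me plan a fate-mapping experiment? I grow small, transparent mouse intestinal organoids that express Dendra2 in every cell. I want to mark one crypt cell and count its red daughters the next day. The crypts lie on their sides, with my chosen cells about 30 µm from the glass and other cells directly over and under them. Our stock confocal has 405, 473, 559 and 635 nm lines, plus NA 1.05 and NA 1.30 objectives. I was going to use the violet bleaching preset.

The cells directly over and under your target are what matter here. The violet preset would convert them too, and tomorrow you would count them as daughters.

Your existing lasers can perform primed conversion, in which red light converts a brief intermediate made by blue light. No beam-separating attachment is required.

Choose the NA 1.30 lens. It should restrict marking to roughly 4–8 µm in depth, whereas NA 1.05 gives around 12 µm even near the glass. With a meter at the sample, adjust 473 nm to 2–4 µW and 635 nm to 1–2 mW. Focus midway through the cell, draw a 4–5 µm circle inside its borders, and run both lines at once at your quickest scan speed. Work in bouts of several seconds, viewing the result with 559 nm. If it stays dim, add time, since extra blue bleaches Dendra2.

Immediately collect a z-stack and reject any organoid with a second red cell. Performance in organoids is uncertain, so use spares to find the shortest exposure still visible next day, and check that marked cells divide normally.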